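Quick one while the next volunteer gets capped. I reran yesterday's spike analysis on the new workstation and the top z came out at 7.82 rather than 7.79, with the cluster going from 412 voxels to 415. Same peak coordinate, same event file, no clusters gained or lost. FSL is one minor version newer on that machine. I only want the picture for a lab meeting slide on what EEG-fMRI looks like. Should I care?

No, that's fine, so use either picture. A shift of 0.03 in z and three voxels at the cluster edge is the sort of small numerical difference you expect from a new FSL version or machine, and the peak and clusters are unchanged.

For anything you publish, run all subjects on one version and note which it was.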